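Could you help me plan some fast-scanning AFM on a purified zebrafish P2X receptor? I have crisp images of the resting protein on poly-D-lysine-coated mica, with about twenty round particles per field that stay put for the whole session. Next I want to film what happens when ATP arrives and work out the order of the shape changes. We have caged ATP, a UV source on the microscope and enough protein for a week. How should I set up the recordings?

Change the surface first. Polylysine gives crisp pictures by holding protein tightly, but it can make a working receptor seem sluggish or dead. With P2X4, changes that can occur in seconds may take minutes and need much more ATP. The coating may restrain the subunits or soak up the negatively charged ligand. Attach your receptor loosely and recover the detail by averaging.

1. Cleave fresh mica and leave it uncoated. Cover it with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium, which can suppress the wider separation of lobes.
3. Adsorb the receptor for about 30 minutes and rinse gently. Adjust dilution and rinsing to leave at least ten separate particles per field.
4. Add 200 µM caged ATP in imaging buffer, shielded from light. Calibrate how much your flash releases.
5. Record a baseline at two frames per second, then uncage while scanning. Go faster only if noise allows.
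6. Expect wandering. Locate particles in every frame, align them if their orientations differ, and average about ten at each time after the flash.
7. Run UV without caged ATP, and confirm that washing out ATP reverses the change.
8. Inspect single particles and averages with no symmetry imposed. Do not pick only lobed particles, and check that each receptor's lobes travel together.

If the response is slow, question the attachment before adding more ATP, and compare with receptors in a supported bilayer. Use a bilayer also if the protein detaches or needs lipids.

The evidence comes from P2X4 and does not cleanly separate the surface from pH and ATP delivery. Compare surfaces under matched conditions for your protein, and keep the weakest attachment you can image. Lobe separation alone will not establish that the pore dilates.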